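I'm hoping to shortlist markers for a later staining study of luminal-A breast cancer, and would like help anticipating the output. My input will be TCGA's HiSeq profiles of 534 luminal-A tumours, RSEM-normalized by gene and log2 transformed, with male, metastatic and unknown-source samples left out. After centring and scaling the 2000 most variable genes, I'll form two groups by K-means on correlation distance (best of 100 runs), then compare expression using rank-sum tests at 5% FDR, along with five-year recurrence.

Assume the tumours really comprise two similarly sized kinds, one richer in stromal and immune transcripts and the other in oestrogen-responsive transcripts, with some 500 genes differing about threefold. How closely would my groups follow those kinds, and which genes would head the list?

If this shortlist failed at staining despite stable clusters and tiny P values, I would first ask whether sequencing or normalisation had made the split, since K-means restarts would reproduce a batch effect faithfully. But an artefact would have to rival threefold shifts in up to a quarter of your clustering genes. Correlation distance largely discounts sample-wide scaling, and ordinary plate or RNA-quality effects are unlikely to be that large or to separate stromal from oestrogen-responsive genes. They might move a few borderline tumours.

The other thing bulk RNA cannot show is which cells supply a transcript. Much of your contrast will probably reflect the amount of stroma and infiltrate in each specimen. That leaves the grouping intact, but determines where you score the stain.

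Your groups should follow the two kinds closely, at a rough estimate 95% agreement or better, with errors among intermediate tumours. With about 267 per group, nearly all 500 genes should pass 5% FDR, along with many smaller differences, so rank by effect size and how little the groups overlap. Expect matrix and immune genes such as DCN, LUM, COL14A1, CXCL12, CD2, CD3E and CCL5 on one side, and oestrogen-associated genes such as ESR1, GREB1, PGR and CA12 on the other, although the exact order cannot be predicted. Pick candidates with good antibodies from both sides and score epithelium and stroma separately. A recurrence difference does not necessarily follow, and luminal-A tumours give few events within five years.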